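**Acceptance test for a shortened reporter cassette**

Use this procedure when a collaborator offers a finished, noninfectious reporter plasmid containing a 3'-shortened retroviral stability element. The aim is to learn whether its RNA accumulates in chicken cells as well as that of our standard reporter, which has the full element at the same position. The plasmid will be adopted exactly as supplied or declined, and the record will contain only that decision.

Most people would transfect the candidate beside the standard, compare RNA levels and decline it if it repeatedly falls short. That is the right procedure here.

More work is needed when failed truncations are used to locate a boundary or to declare the missing RNA essential. One retroviral element loses activity in chicken cells over several 3' cuts and regains it once the adjacent hairpin is gone altogether, so mapping should continue past that kind of structure. This test, however, concerns a single plasmid taken as supplied. Success with some shorter derivative could not alter its performance.

1. **Verify the plasmid by sequencing.** The verdict must belong to the construct that would actually be used.

2. **Set the pass level beforehand.** Decide what fraction of the standard's RNA level the intended experiments need, so that the readings do not influence the criterion.

3. **Run the candidate, the standard and a no-element reporter together.** Use the intended cells and equal DNA amounts. The two controls establish the protected and unprotected levels.

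4. **Include a cotransfected reference and perform at least three independent transfections.** This prevents one poor delivery from condemning a good plasmid.

5. **Calculate relative abundance.** Divide each reporter signal by its reference, then by the corresponding value for the standard. Repeat any run in which the controls do not separate clearly, because it cannot reveal protection.

6. **Record the outcome for this cassette at this position.** A replicated shortfall fully answers the question, so no additional deletions or scrambled replacements are called for.

7. **Act on the comparison.** Adopt the candidate if it consistently meets the pass level. Otherwise, decline it and continue with the standard reporter.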